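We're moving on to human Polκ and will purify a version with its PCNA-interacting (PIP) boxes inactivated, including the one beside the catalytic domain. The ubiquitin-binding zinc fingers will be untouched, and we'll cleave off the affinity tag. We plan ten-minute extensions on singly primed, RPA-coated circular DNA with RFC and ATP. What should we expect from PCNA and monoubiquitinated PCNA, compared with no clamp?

Your mutations change what the enzyme can grip, but they do nothing to stop the clamp being delivered to the DNA. When an accessory protein shares the substrate, breaking its link to the enzyme can leave the enzyme worse off than it would be alone.

RFC will put a ring near the primer end that your Polκ needs to reach. If that ring interferes, extension will fall short of the "unchanged" or "partly rescued" result you might write down, and you could mistake a sound protein for a damaged one.

Human Polη lacking all three PIP boxes does extend less with either clamp in this assay, probably through obstruction, and its intact ubiquitin-binding finger gives no stimulation unless a PIP box remains. Polκ also relies on a box beside its catalytic domain, so I expect loss of PCNA stimulation and suspect a decrease. Neither inhibition nor failure of ubiquitin rescue should be a requirement until you have tested it.

Set a no-clamp signal strong enough to reveal a fall, and express each clamp lane relative to it. Include wild-type Polκ to confirm loading, and repeat the mutant's lanes without RFC. A decrease that depends on loading should disappear there. Keep a preparation with normal basal activity even if both clamps lower its extension.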